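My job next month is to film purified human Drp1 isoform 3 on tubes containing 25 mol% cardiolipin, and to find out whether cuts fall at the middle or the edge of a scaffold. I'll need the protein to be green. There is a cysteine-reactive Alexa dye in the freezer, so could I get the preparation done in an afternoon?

That vial stays in the freezer. About one Alexa 488 maleimide per monomer on native cysteines virtually wipes out Drp1's lipid-stimulated GTPase activity. Some preparations still bind, so I could be mapping convincing spots of inactive protein.

GFP has a cost too, whichever end carries it. C-terminal mEGFP is one workable choice, with N-terminal mEGFP or BODIPY-FL iodoacetamide in reserve. Since labs disagree about how these probes perform, I need evidence from my own batch, with no unlabeled Drp1 present to cover for it.

I'll spin out aggregates, then incubate 1 µM probe with 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Malachite green will give me phosphate release, and wild type will run alongside. I'll also leave the probe on tubes for ten minutes, wash, and see whether it stays.

If it both binds and is stimulated, I'll map the cuts using 0.5 µM fusion plus 0.5 µM unlabeled Drp1.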